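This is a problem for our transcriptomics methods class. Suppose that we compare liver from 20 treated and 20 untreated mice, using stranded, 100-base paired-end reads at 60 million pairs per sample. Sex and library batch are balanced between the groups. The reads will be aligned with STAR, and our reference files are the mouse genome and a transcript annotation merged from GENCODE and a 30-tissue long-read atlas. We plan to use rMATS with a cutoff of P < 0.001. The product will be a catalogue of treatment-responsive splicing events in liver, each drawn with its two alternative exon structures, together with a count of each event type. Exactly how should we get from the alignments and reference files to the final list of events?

We could give STAR's alignments and the merged annotation straight to rMATS, so let's ask what might mislead us. Sex and batch are balanced, and 20 mice per group at this depth should give good power. Testing many events will produce chance hits at P < 0.001, but rMATS reports the false discovery rate, so we can judge that cost.

The harder issue is whether the structures we draw exist in liver. rMATS builds events from the annotation, and ours contains isoforms from 30 tissues. Wouldn't unexpressed forms simply get no reads? Not necessarily, because they can share junctions with expressed ones. For a skipped exon, rMATS pools reads from both inclusion junctions. A responsive alternative first exon in liver could therefore score as exon skipping if another tissue uses it as an internal exon, even with no reads on its upstream junction. The change would be real, but our drawing and type count would be wrong.

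Neither a stricter P value nor a minimum total inclusion count would catch that. Using GENCODE alone would lose real isoforms without eliminating the risk. We need evidence for each junction separately.

So we should align in two passes and pool STAR's junction counts across all 40 mice, ignoring treatment labels so that forms specific to one group survive. We then run rMATS with the merged annotation, paired reads, length 100 and the correct strand setting, using its junction-count output. We keep an event only if every junction defining both forms has support, say ten uniquely mapped reads in total from at least three mice. Retained introns need reads across both boundaries and coverage through the intron. Finally, we apply P < 0.001, recalculate the false discovery rate over all supported events, merge duplicates, and draw and count what remains.

I'm confident this will give a more accurate catalogue, and I expect a shorter one, though I can't predict by how much.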